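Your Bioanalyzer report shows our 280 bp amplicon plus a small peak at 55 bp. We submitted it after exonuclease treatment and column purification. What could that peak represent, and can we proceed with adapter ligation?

It's most likely primer dimer, which is double-stranded, so it survives Exo I and can partly carry through a column. Leftover primer is less likely after digestion. A matching band in your no-template PCR would support dimer.

I'd remove it before ligation, because it will take adapters, and short inserts amplify and cluster preferentially. Judge it by molarity: at 55 bp, 5% of the mass is about 20% of the molecules.

Do one SPRI bead cleanup at 1.0 to 1.2×, which retains 280 bp well, then requantify and rerun the trace. If the peak is gone, proceed. If it remains, repeat the beads or gel purify. For future batches, a hot-start enzyme and less primer should reduce it.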